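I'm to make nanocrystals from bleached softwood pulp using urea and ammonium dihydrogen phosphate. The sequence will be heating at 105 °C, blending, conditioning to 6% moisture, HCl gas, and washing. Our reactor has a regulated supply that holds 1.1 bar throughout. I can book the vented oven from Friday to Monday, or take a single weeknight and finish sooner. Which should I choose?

Phosphate consumes acid, but the regulated supply will replace it, so running short of HCl isn't a concern.

What catches my attention is that heat is my only means of removing anything before the acid arrives. A period long enough to dry a mixture may be far too brief to destroy its additives, which then join the next reaction.

The slow additive here is urea. Cotton incompletely cured with urea and sodium phosphate blackens at once and for good in HCl gas, probably from urea residues, despite looking white. My pulp and salt differ, but I suspect that the weeknight slot would waste the batch in the same way.

I'll take the weekend, since the cotton formulation needs two to three days to finish losing mass. That timing may not transfer, so I'll arrange periodic weighings and stop when the curve is nearly level. The ammonium salt may lose ammonia too, which makes the plateau a better guide than a calculated weight. Then I'll expose a small piece, and keep curing the rest if it blackens.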